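Living cells can change during the very steps that ready them for measurement. BeHAPe cells, a human line engineered for electrical recording, develop membrane blisters when pipetted hard or resuspended in fresh medium, probably because of an unintended mutation. Recording electrodes then seal poorly.

Similarly, Candida yeast that cannot make the sugar trehalose die during routine dilution in saline, probably from osmotic shock. Colony counts then understate how many were alive. The mechanisms may differ, but both losses arise from a step assumed to be neutral.

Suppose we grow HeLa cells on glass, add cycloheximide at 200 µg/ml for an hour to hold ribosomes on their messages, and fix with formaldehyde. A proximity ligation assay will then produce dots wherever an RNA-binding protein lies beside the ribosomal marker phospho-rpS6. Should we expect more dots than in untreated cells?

Here too, a supposedly neutral step acts on cells that are still alive. The drug stands where the pipette and saline stood, and dots replace seals and colonies. Expect fewer if the association needs active translation, and hence an underestimate of normal ribosome binding. That direction is known from just one protein. The loss comes with phosphorylation of eIF2α, a marker of arrested translation initiation, so the treatment probably alters the state it should preserve.

Stopping ribosomes does not necessarily keep their partners attached, and the irreversible inhibitor emetine can also lower the signal. The remedy here is less exposure. Use cycloheximide at 100 µg/ml for 15 minutes at 37 °C, and fix promptly. Accept that treatment if dot counts roughly match a solvent-only control and a parallel blot shows eIF2α phosphorylation at baseline.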